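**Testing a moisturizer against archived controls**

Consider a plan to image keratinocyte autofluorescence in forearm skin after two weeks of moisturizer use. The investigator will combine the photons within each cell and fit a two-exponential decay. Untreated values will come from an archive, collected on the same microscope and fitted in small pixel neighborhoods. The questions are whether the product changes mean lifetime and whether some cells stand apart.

The archive must be analyzed in the same way as the treated skin. Otherwise, a processing difference can pass for a product effect. In healthy retinal pigment epithelium, pooled cell decays yield consistently longer mean lifetimes than neighborhood fits, although both fit well and track each other closely. The added photons may fill in the slow tail, or the neighborhoods may collect border light that cell masks exclude.

Begin by measuring the offset in skin, because laboratories disagree in their findings and the gap can depend on counts and algorithm. In cultured cells, for example, the methods can converge when photons are plentiful. Analyze a few recordings by both routes, even if bright and dim cells have similar lifetimes. Also divide each recording into interleaved halves, and see how well each cell's fitted values and phasors agree.

Next, retrieve the archived raw decays. If the offset matters beside the expected product effect, first try reprocessing everything by one route at comparable counts. Exclude cells cut by the image edge, trim one pixel from each outline and add the remaining histograms. Require at least 300 photons, and fit two exponentials by maximum likelihood.

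For individual cells, calculate the phasor coordinates g = ΣN cos(2πft)/ΣN and s = ΣN sin(2πft)/ΣN. Here N is the count in the bin at time t, and f is the laser repetition frequency. Calibrate against a lifetime standard. Pooling shifts phasors slightly, so use pooled histograms in both groups.

In pigment epithelium, these coordinates are highly repeatable per cell, whereas component lifetimes and weights repeat well only as image averages. Assign them the same roles in skin unless the split recordings support single-cell fits.

If the archive holds only fitted maps, collect fresh untreated controls and judge the moisturizer against those.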